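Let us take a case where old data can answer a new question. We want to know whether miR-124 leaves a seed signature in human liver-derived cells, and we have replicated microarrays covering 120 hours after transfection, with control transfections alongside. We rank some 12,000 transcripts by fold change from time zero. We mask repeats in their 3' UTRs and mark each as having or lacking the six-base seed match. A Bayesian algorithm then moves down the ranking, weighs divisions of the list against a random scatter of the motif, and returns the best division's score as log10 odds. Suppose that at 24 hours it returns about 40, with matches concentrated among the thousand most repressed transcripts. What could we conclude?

Let's put rough numbers on the board. A given hexamer turns up about once per 4,000 bases, so with UTRs around a kilobase, perhaps 20% of transcripts carry a match. We would expect 200 in our top thousand, give or take 12. A score of 40 needs something like 370, an excess of about 170.

Could we get that just by trying many divisions and keeping the best? We have at most 12,000 divisions, so even treating them as independent costs only about four log units. Neighbouring divisions share nearly all their transcripts, making the true penalty smaller. We are left with at least 36, so the search cannot explain our peak.

Next, random scatter ignores UTR length. Long UTRs contain more of every hexamer, and ranking against time zero also captures transfection stress and a day's growth, which might preferentially lower those transcripts. If our top thousand had UTRs 25% longer than the rest, we would get roughly 245 matches, worth only a few log units. To reach 370, they would need to be about twice as long, or strongly skewed in composition. That is a lot to ask of handling, whereas miR-124 can readily repress a few hundred targets. We can check with the data in hand by scoring the 24-hour control and some hexamers of similar composition.

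Does the timing fit? A transfected duplex loads into Argonaute within hours, and many mRNAs have half-lives of several hours, so direct targets should have fallen by 24 hours. Dilution of the duplex and secondary responses matter more over the following days.

So we can conclude that seed matches are strongly associated with repression, and that miR-124 very likely leaves its seed signature in these cells. We expect the control to score far lower. This is a conclusion about the group, since roughly half the matched transcripts in our top thousand would be there anyway.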